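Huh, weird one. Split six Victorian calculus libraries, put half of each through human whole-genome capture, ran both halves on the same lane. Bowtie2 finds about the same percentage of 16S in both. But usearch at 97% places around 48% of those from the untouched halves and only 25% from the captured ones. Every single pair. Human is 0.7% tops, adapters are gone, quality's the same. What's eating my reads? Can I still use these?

It's most likely the capture itself, and yes, the data are usable. Whole-genome capture can roughly halve the share of apparent 16S reads assigned to OTUs in calculus, even with a steady 16S percentage and very little human DNA. The reads that still assign tend to give similar phylum proportions.

The mechanism is uncertain. Bowtie2 may be counting host ribosomal sequence or PCR artefacts that usearch then rejects. To check, BLAST a couple of hundred rejects from each half against nt, and plot assignment rate against read length, using deduplicated, merged reads.

- If the rejects are human or other eukaryotic rRNA, or simple repeats, filter them out first. Even 0.7% human can matter, because 16S is itself only a fraction of a percent of the reads.
- If the gap closes on deduplication, or the rejects have scattered mismatches or split hits, suspect the extra PCR. Remove duplicates and chimeras, and use fewer cycles next time.
- If the halves agree within each length bin, compare them on length-matched subsamples, or use a more tolerant classifier.
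- If captured reads do worse at the same length but remain bacterial, capture may have favoured different taxa or parts of the gene. Compare GC content and position along 16S, and rerun at 94–95% for coarse assignments.

Also check that usearch is searching both strands, and whether Bowtie2 is in local mode, which accepts partial matches that a global search rejects.

Use the untouched halves for the microbiome and the captured ones for human DNA. Captured reads can support the presence of taxa and broad composition, but check phylum proportions pair by pair, rarefied to the same number of assigned reads. Don't merge the halves without validating finer ranks and diversity separately. Matching the untouched counts would take about twice the depth, so check duplication before sequencing more. If 16S counts end up too thin, run all the nonhuman reads through Kraken2, which gives you far more to work with.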